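Sulfur-modified nucleotides are built into DNA origami to help it withstand serum nucleases. Modest substitution helps, but heavy substitution gives misfolded, easily degraded particles, possibly through weaker base pairing. More generally, an ingredient that improves a product can ruin it in excess.

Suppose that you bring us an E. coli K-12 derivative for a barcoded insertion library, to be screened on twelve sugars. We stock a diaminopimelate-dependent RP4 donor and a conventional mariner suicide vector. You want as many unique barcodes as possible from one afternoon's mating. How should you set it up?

A request for the maximum invites a generous dose, which can overshoot wherever the helpful input also does harm. Donors are your modified nucleotides: they are necessary, but piling them on may cost you barcodes.

The mechanism here is different, and it can be blocked. Conventional suicide vectors have no entry-exclusion gene, so recipients can die from repeated mating. We recommend adding RP4 trbK to the transferred DNA, with expression signals that work in your recipient. Placement inside the transposon is tested, but persists and may affect fitness. For your growth screen, also try the backbone, where protection is unproven.

Pilot both against the original vector at 1:1 and 10:1, in triplicate. Choose by edited cells per mating, and confirm by counting unique barcodes.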